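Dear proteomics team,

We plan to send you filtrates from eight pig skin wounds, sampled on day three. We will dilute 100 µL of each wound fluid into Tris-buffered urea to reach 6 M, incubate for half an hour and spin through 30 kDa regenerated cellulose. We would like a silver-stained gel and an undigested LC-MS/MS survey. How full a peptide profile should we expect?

Dear colleagues,

Our answer depends on the material you won't be sending. When a preparation sorts things partly by what they adhere to, the retained sample underrepresents some of them, however good the measurement. Microbiologists who rinse roots before counting bacteria, for example, lose thick clumps and so underrate the strains that form them.

Your equivalent of those clumps is peptide that probably stays with the large proteins or membrane. We would expect few bands and a shortened identification list, which you might mistake for a property of day-three wounds. We can't predict the size of the shortfall in your material.

Urea alone is a poor extractant for wound fluid peptides, while adding the surfactant RapiGest or trifluoroacetic acid before filtration improves both readouts. Please split one sample three ways, using urea alone, urea with 0.05% RapiGest, and urea with 0.1% trifluoroacetic acid. Keep your half-hour incubation and spin at 14,000 g for 30 minutes. We will compare unique peptides, since protein counts can hide the difference, and you can prepare the rest in the best buffer before anyone interprets a thin pattern.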